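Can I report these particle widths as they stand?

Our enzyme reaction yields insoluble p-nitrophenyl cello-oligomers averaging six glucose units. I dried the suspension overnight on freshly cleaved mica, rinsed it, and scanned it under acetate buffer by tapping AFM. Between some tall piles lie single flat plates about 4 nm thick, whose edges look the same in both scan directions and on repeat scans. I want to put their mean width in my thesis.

Measure the single plates with several profiles across each, and report the mean as you intended. Widths of this material become unreliable when it is deposited on graphite, where it forms soft, rounded, badly tracked features of nearly the expected height. You used mica, so that concern does not apply, and your repeatable edges show that the tip is following the plates properly.

Leave out the piles, since they contain overlapping sheets. In the caption, describe the values as widths of mica-bound particles that were dried and then rehydrated.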